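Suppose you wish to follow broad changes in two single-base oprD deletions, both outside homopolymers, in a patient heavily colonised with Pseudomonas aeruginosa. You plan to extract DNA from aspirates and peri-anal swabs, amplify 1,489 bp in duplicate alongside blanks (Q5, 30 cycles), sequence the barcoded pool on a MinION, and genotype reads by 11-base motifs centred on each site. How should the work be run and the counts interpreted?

Let's ask what could separate read proportions from bacterial proportions. PCR could favour one allele, but our templates differ by one internal base in 1,489 and share primer sites. Turning a true 50% into 67% would need a twofold bias, or a little over 2% in every one of 30 cycles, and such a small internal change offers little reason for that. Heavy colonisation should also supply ample template, although a weak swab might show up as disagreement between duplicates.

Nanopore errors deserve more thought because our variants are deletions. The worst errors occur in homopolymers, however, and both sites lie outside them. With exact 11-base matching, most miscalled reads match neither motif and drop out. Retention may differ somewhat between alleles, but even 80% versus 70% would move a true 50% only to about 53%. False deletion calls, at roughly a percent or so, matter for rare variants but cannot plausibly create a broad rise or fall.

Could PCR chimeras mislead us? They can join the two sites in false combinations, but they largely preserve the frequency at each site. We therefore count the sites separately and treat occasional double-deletion reads cautiously.

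We can run the work as planned. We barcode duplicates separately, confirm that each motif is unique in the amplicon, search both orientations and use a length window that comfortably includes all alleles. Wild-type DNA gives us the false-deletion background, and a few thousand informative reads per sample are plenty. At each site we divide deletion reads by deletion plus intact reads, recording the unclassified fraction too. We plot aspirates and swabs separately and read shifts of tens of percentage points as real changes in relative allele abundance. Values near background remain unresolved, and the proportions do not measure total bacterial load.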